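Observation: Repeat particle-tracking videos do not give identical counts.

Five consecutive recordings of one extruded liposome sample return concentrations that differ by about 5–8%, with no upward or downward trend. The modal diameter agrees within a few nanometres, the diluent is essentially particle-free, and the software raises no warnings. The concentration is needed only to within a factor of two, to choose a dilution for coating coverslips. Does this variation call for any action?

No action is needed. A spread of 5–8% between consecutive videos is normal for particle tracking, because each recording samples a tiny volume and a different set of liposomes. The stable modal diameter, clean diluent and absence of a trend all support a sound measurement, and the scatter is far smaller than the factor of two that matters here.

Take the mean of the five recordings, multiply by the measurement dilution if the software has not already done so, and use that value to choose the coating dilution. Two significant figures are plenty. Noting the camera level and detection threshold alongside the result will make the next batch easier to compare, since both affect the count.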